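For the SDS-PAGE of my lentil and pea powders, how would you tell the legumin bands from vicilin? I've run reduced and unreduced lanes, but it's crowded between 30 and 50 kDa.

Go by what moves on reduction. Legumin runs at about 60 kDa unreduced, then splits into an acidic chain near 38 to 40 kDa and a basic chain near 20 to 22 kDa. Vicilin has no disulfide bonds, so it stays put. In your crowded region, a band that appears or strengthens on reduction is therefore most likely acidic legumin, especially if the 60 kDa band fades and the 20 kDa group grows with it.

In pea, expect intact vicilin at about 47 to 50 kDa, with natural cleavage fragments around 30 to 36 kDa and more below 20 kDa. Convicilin sits near 70 kDa. Lentil is broadly similar, with prominent vicilin around 50 kDa, but compare each species with its own unreduced lane because positions vary. For estimating legumin content, the basic chains are usually easier to measure than the acidic ones.

To open up the region, run a 10% gel until the 25 kDa marker nears the bottom, and keep a 12 or 15% gel for the small chains. Load only about 3 to 5 µg of protein per lane for Coomassie, since overloading merges neighbours. Use fresh 50 to 100 mM DTT and heat for five minutes at 95 °C. Leave an empty lane or two between reduced and unreduced samples, because reductant diffuses sideways and partly splits the legumin next door.

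If bands still overlap, a diagonal gel is the clearest inexpensive test. Cut out an unreduced lane, soak it for 20 to 30 minutes in SDS sample buffer with DTT, and lay it across a second gel. Vicilin stays on the diagonal, while the legumin chains drop below it as paired spots. This also helps with heat-processed powders, where legumin may sit in disulfide-linked aggregates at the top of the unreduced lane instead of at 60 kDa.

Should you need a firm identity for a particular band, excise it for LC-MS/MS, bearing in mind that it may contain both proteins.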